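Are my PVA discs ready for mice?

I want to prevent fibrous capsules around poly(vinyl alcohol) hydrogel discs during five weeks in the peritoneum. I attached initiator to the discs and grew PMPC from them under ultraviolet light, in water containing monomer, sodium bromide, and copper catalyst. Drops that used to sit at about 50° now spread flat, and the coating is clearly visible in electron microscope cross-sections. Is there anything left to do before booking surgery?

Measure roughness first, because both observations suggest overgrowth. Micrometre brushes can cause far more fibrosis than bare PVA despite perfect wetting, probably because they roughen it.

If profilometry shows a severalfold increase, remake the discs with 500 mM monomer and 50 mM sacrificial 2-hydroxyethyl 2-bromoisobutyrate. Chain length is approximately conversion × [monomer]/[free initiator], or about ten units. That brush stays smooth and can prevent encapsulation. Expect almost no change in contact angle, and verify grafting by surface phosphorus. The animal evidence is limited, so implant bare controls too.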